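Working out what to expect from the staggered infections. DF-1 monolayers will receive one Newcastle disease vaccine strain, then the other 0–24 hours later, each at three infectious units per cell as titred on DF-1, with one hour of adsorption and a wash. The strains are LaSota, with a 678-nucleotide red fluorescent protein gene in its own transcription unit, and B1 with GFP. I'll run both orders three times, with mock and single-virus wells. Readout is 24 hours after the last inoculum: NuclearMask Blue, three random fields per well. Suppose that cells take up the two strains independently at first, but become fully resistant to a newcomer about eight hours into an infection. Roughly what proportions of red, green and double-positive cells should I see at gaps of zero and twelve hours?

At three infectious units per cell, Poisson statistics give each strain about a 95% chance of reaching any cell, leaving 5% missed.

The reporters could slow replication unequally, but both viruses carry similarly sized inserts, each adding only about 5% to the genome. Titring those viruses on DF-1 already accounts for their ability to start infection. A handicap would have to leave infected cells undetectable after 24 hours to change your counts, and modest dimming is much likelier. Your single-virus wells will check this.

The first virus also gets 36 hours against the second's 24 at the twelve-hour gap, so could it spread into the missed cells? These lentogenic strains spread poorly in DF-1 without added trypsin or allantoic fluid, and only about 5% of cells are available anyway.

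With no gap, expect roughly 90% double-positive, 5% red only, 5% green only and almost none unlabelled. At twelve hours, expect about 95% showing only the first colour, up to 5% showing only the second, and close to zero double-positive. That means mostly red when LaSota goes first and mostly green when B1 does.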